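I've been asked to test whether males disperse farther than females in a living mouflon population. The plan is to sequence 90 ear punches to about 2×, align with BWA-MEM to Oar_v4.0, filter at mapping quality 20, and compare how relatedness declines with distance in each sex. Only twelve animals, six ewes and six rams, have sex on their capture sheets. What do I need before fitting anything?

I need sex calls that keep my females. With this processing, X coverage over mean autosomal coverage (Rx) sits near 0.75 in ewes and just over 0.4 in rams, so the human XX threshold of 0.80 could strip most females from my comparison. I'll plot everyone's Rx, marking the twelve known animals. If they show that drop, I'll try XX for a lower 95% confidence bound above 0.65 and XY for an upper bound below 0.50. Provided all twelve come out right, I'll fit dispersal using those calls, omitting undetermined animals.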